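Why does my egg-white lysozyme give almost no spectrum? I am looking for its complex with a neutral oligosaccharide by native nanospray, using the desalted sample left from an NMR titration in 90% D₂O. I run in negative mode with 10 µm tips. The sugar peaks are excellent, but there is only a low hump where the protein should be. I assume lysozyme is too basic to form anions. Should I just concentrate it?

Blaming the protein's charge would probably misidentify the cause, since basic proteins can give good anion signals from H₂O. D₂O itself can almost wipe those out, seemingly through heavy sodium adduction, while neutral sugar chains stay visible. Before concentrating anything, spray an otherwise identical H₂O sample with the same tip size and settings. If lysozyme returns, the solvent is responsible. To stay in D₂O, try tips of about 1 µm or ammonium acetate, and expect partial recovery. In-source activation also helps, but it may knock your sugar off.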